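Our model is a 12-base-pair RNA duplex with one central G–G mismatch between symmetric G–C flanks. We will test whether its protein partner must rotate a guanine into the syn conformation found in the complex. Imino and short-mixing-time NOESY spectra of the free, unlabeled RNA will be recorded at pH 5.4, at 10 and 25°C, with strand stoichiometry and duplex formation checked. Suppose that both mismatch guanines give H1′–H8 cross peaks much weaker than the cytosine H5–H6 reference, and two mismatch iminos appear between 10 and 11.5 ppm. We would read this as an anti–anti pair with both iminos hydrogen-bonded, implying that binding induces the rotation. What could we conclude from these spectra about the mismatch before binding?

Let's start with the distances. A syn guanine puts H8 about 2.5 Å from H1′, much like cytosine H5–H6, whereas anti puts it near 3.7 Å. With the sixth-power dependence, that's roughly a tenfold difference in NOE. Short mixing times limit spin diffusion, and your duplex checks cover hairpins and excess strand. So a guanine sitting permanently in syn should give a strong peak.

But would it sit still? A G–G pair can form with one base syn and the other anti, and your symmetric flanks give little reason to favor either guanine for the syn role. We could have syn–anti and anti–syn about equally populated and swapping. Every molecule would then contain a syn guanine, although each guanine would be syn only half the time.

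What would we see? With fast swapping, each cross peak would have around half the reference volume, which careful integration should distinguish from anti. With slow swapping, the intensity would be divided between separate syn and anti resonances. But if the rate is comparable to the chemical shift differences, H8 and H1′ broaden, and their cross peaks can become very weak or vanish while the cytosine reference stays sharp. That would give your result with no anti–anti pair at all. Two temperatures might expose this through changing linewidths, but both could fall within the broadened regime, since they're only 15 degrees apart.

Do the iminos break the tie? Shifts of 10 to 11.5 ppm fit guanine iminos bonded to carbonyls, but also ones without a base partner that exchange slowly with water, which pH 5.4 and cooling encourage. A syn–anti pair could therefore show both. Nor does seeing them rule out swapping, because broadening depends on each proton's own shift difference between the states.

So these spectra would show two iminos exchanging slowly enough with water to be seen, and no evidence for a single, fixed syn guanine. They wouldn't establish two hydrogen bonds or an anti–anti pair. I'd report the free conformation as unresolved, with interconverting syn–anti pairs a serious candidate, and leave out the claim of induced rotation. Your protein may simply capture a syn guanine that is already there.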